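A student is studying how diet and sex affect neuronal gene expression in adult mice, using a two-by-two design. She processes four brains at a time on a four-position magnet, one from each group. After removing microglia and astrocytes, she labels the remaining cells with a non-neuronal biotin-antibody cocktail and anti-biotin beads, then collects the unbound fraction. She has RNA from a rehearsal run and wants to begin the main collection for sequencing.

**What should she test first, and why?**
She should compare Cldn5 and Olig2 with Map2 by RT-qPCR. Purity can reach 90% or more, but poorly labeled endothelial cells or oligodendrocytes can escape and imitate a diet effect.

**What if they have escaped?**
For endothelium, she adds 10 µL of CD31 MicroBeads with the anti-biotin beads. For oligodendrocytes, she tries anti-O4 depletion beforehand. Success varies between laboratories, so she retests.

**Will standard libraries work?**
Recovery varies more than tenfold, so she measures her RNA. Below roughly 100 ng, all four groups need the same low-input preparation.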